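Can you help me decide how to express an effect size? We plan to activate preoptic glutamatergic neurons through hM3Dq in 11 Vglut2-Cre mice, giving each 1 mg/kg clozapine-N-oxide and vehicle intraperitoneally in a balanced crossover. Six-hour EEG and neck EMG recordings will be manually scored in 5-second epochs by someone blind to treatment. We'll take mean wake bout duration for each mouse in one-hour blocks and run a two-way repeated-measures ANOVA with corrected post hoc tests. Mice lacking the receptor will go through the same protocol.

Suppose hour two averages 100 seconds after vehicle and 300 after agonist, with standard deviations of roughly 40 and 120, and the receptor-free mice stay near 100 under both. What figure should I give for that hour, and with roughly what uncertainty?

Report an increase in mean wake bout duration of about 200 seconds, with a 95% confidence interval of roughly 115 to 285 seconds. You can add that this is a threefold rise, from 100 to 300 seconds.

If the two sessions are uncorrelated, the standard deviation of the differences is √(40² + 120²), or about 126 seconds. Dividing by √11 gives a standard error of 38 seconds, and multiplying by 2.23, the t value for ten degrees of freedom, gives ±85. Calculate the final interval from each mouse's own difference. A correlation of 0.5 between sessions would narrow it to about ±70.

A mouse awake for the entire hour could distort this kind of average, but your numbers exclude that. One 3,600-second value would push the standard deviation to around 1,000 seconds, whereas yours is 120. The receptor-free mice show essentially no change, so the increase can be attributed to hM3Dq activation. Plot the eleven paired values beside the estimate, with the control group's difference alongside.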